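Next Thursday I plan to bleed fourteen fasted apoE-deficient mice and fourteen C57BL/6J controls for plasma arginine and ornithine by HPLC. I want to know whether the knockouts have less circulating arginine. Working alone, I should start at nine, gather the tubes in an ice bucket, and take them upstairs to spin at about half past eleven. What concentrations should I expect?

I need to centrifuge each tube the moment it is filled, which means bringing a centrifuge to the mice. Ice is not enough assurance. Some mouse blood that sits on it for about two hours gives plasma with arginine under 20 µM and ornithine over 150 µM. The wait is the likely reason, probably through plasma arginase turning one into the other. My earliest tubes would wait longer than that, and if I bled the knockouts first I could report a deficiency they never had.

So I will draw into EDTA, spin immediately, quick-freeze the plasma and store it at −80°C, keeping all four steps as they are. Handled that way, fasted mice of these strains should average roughly 70–115 µM arginine and 60–85 µM ornithine. I expect to avoid the extreme readings, although small losses are still possible.

If I can't move a centrifuge, I have to test the delay before Thursday:

1. I will split the blood from several mice of each genotype and note any hemolysis.
2. I will spin one half at once and leave the other on ice for the full two and a half hours before spinning it.
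3. I will quick-freeze each plasma right after its own spin, then assay them all together.
4. I will examine the pairs one by one, because an average could hide a few bad samples.

Less arginine and more ornithine in the held half would confirm a handling artifact. Extreme values in both halves would send me to the animal, the draw or the assay.

Simply discarding odd results afterward would miss partial losses, and a fixed correction won't suit samples that are affected unequally. Unless the shift in every pair is small beside the genotype difference I am after, I will spin and freeze mouse by mouse.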